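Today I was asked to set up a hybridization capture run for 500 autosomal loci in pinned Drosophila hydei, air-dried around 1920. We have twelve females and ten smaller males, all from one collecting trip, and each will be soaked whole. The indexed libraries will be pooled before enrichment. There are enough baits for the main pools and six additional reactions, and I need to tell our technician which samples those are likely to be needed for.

I'll pencil in five of the six for females. My instinct was to protect the little males, but even 1 mg flies can supply ample DNA. Baits only catch what has survived, and bigger bodies may have spoiled longer before drying, so preservation should outrank mass here too. Twelve females at a third to a half makes four to six weak libraries, and ten males at a tenth adds one. The pattern is tentative and not every lab sees it, so before pooling I'll skim the unenriched libraries and compare inserts, mapping and duplication by sex.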